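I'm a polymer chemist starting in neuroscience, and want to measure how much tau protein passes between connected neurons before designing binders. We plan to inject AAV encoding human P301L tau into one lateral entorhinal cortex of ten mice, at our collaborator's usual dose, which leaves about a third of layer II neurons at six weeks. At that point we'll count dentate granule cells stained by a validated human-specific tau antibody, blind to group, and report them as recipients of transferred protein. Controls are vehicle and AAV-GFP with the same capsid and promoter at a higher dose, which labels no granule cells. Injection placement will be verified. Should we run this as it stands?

Counting human tau in granule cells measures protein transfer only if those cells cannot make it themselves. Antibody cross-reaction and observer bias are covered by your validation, vehicle group and blinding. Stray injection and ordinary movement of AAV across synapses also look unlikely, since placement is checked and a higher dose of the GFP vector labels no granule cells.

But that GFP control shows where the vector goes when the entorhinal neurons are presumably healthy. Your tau dose kills about two thirds of layer II, whose axons end on the very cells you will count. Degenerating neurons and terminals could release vector genomes, residual particles or transgene RNA along with protein, and granule cells acquiring these might make their own human tau. More GFP vector does not reproduce that injury, and the antibody cannot tell imported tau from locally made tau. Even real protein uptake could reflect debris from dying axons, which may be a different target for your binders than tau passing between living neurons.

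I can't say how much of the signal would arise this way, but with that much cell loss I am fairly confident the count could not be interpreted as you intend.

So I would not run it as it stands. First use a small pilot to find a dose that preserves layer II neurons at six weeks, and use that for the ten mice. Then pair the antibody with in situ hybridisation for transgene RNA in the same sections, using entorhinal cortex as the positive control. Report granule cells with human tau in the cell body but no detectable transgene RNA as probable protein recipients.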